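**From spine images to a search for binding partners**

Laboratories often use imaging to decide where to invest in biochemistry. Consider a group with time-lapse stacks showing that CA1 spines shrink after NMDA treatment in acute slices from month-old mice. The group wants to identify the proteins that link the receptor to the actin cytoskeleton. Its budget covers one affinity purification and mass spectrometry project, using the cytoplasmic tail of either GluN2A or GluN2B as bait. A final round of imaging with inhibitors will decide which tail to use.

The bait must be chosen for its role in shrinkage, a response that needs agonist binding but can proceed without ion flow. Ro 25-6981, the standard GluN2B inhibitor, reduces current allosterically and leaves this response intact, even with about half the current gone. Ifenprodil may do likewise. Relying on either could send the whole project after the wrong tail. Synaptic depression is also a misleading guide, since inhibiting GluN2A weakens depression without protecting spines.

Base the decision on competition at the GluN2B glutamate site. Incubate slices for 40 minutes in 2 µM conantokin-G or vehicle, and keep each treatment present until imaging ends. Select about 15 spines on several dendritic segments and acquire stacks every 4 minutes. After 30 minutes of baseline, deliver 20 µM NMDA for 3 minutes and record for another hour.

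For each spine, subtract background from integrated fluorescence, correct for overall brightness fluctuations, and divide by the baseline mean to obtain F/F₀. The change is small, so discard experiments whose fitted baseline drifts more than 7%. Compare treatments at 50–60 minutes with animals as replicates, initially eight or nine per group, adjusted for pilot variance. If the peptide removes most of the shrinkage, choose the GluN2B tail.

If shrinkage persists, verify the peptide before changing bait. It should suppress about two-thirds of the field potential recorded in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin, although this does not prove that structural signaling is blocked. Where possible, confirm that D-APV prevents shrinkage and MK-801 does not. An MK-801-sensitive preparation probably needs current, and allosteric drugs may then be useful.

Conantokin-G has incompletely defined selectivity and also acts on receptors containing both subunits, so GluN2A may still be present in the responsible complex. Replacing the GluN2B tail genetically gives firmer support for the choice.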